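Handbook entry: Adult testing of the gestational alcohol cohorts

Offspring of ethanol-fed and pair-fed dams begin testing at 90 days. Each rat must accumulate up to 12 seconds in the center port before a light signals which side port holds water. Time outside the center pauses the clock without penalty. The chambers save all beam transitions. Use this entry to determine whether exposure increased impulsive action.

1. Score two main outcomes before the light: premature initiations (leaving the center and promptly returning without a side visit) and false alarms (entering a side port). Initiations are usually several times more frequent and can reveal an impairment that side entries miss.

2. Set duration limits for beam flicker and disengagement while blinded, and verify them on video. Harsh filters delete real initiations.

3. Express each outcome as events per trial for each rat, omitting correction trials. Keep repeats within a trial, because a rat can start and cancel several times.

4. Plot rates against scheduled hold, and separate short from long holds at a preselected four seconds. Plentiful easy trials otherwise mask effects.

5. Test exposure, hold length and their interaction, accounting for sex, litter and repeated measures. Littermates are not independent.

6. Inspect extreme rats, completed trials and mean reaction times, because outliers or differences in learning, motivation or movement can mislead. Hyperactivity needs its own test.

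7. Report both outcomes, since unchanged false alarms cannot establish unchanged impulse control.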